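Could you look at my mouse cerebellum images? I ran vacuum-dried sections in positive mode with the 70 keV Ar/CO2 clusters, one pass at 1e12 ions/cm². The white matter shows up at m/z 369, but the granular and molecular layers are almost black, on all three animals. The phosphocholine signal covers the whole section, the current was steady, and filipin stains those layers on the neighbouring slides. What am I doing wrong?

The beam is the likeliest cause. Ar/CO2 clusters fragment cholesterol less than C60, but eject and ionise so little that grey matter can look blank. Drying also enriches cholesterol at the white matter surface and exaggerates the contrast. Your filipin result argues against real absence.

1. Rescale with the white matter saturated, and sum spectra from each dark layer. A clear 369.35 peak means binning may be enough.
2. Image an adjacent section at matched dose with water clusters, which enhance ionisation. Failing that, try 40 keV C60, though C60 misses grey matter on some setups too. If the layers appear, switch beams. If you have neither, try five to ten summed Ar/CO2 passes.
3. To test migration, compare a frozen-hydrated section kept below about -100 °C. If the contrast evens out, run cold.

If the layers stay dark, use silver-assisted laser desorption imaging. Either way, don't read brightness between layers as concentration.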